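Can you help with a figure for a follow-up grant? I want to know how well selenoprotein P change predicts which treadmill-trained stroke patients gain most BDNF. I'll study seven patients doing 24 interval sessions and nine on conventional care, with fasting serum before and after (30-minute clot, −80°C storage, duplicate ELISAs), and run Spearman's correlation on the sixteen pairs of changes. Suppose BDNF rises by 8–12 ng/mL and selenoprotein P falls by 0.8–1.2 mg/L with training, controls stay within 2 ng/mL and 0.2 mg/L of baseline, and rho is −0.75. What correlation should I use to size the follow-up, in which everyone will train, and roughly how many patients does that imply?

Spearman's correlation works on ranks. Your seven trained patients will take the top seven ranks for BDNF gain and the bottom seven for selenoprotein P change, because the groups don't overlap. With groups of seven and nine, that separation alone gives an expected rho of about −0.74, even if the proteins are unrelated within each group. Your −0.75 therefore shows that both change with training, but says essentially nothing about which trained patients gain most.

Don't size the follow-up on it. It would suggest only about a dozen patients, and the group contrast behind it disappears when everyone trains. The correlation among the seven trained patients is the relevant one, but will be far too imprecise to plan on.

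Instead, choose the smallest correlation worth detecting. For 80% power at two-sided 5% significance, you need roughly 30 patients for a magnitude of 0.5, 50 for 0.4 and 90 for 0.3. I would propose 0.4, stated as a planning assumption, and recruit about 60 to allow for dropout.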